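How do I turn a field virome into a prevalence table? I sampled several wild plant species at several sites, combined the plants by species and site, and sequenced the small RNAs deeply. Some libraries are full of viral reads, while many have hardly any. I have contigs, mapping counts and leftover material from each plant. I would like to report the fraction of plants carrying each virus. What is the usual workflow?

Test every pool by RT-PCR for every candidate virus, including the pools that look empty by sequencing, and then count infections plant by plant.

The empty-looking pools matter because viral small RNA yield depends on host silencing as well as virus abundance. Pools with similar proportions infected can differ around a thousandfold, and even a fully infected one can look negative. Dividing your best library's signal by its pool size gives no detection limit for any other pool, and trusting it will bias prevalence downward.

In working order:

1. Reserve some of each plant's extract.
2. Build the candidate list from contigs in any library plus earlier local surveys. Your search database should include recently described viruses from the region.
3. Map each library to each candidate. Record contigs, genome coverage and reads per million, which is mapped reads ÷ total reads × 1,000,000. One working rule flags a virus on any two of a contig, over 200 reads per million and over 60% coverage. Unflagged viruses may still be present.
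4. Run the RT-PCR on all pools, after checking that the primers fit your assembled variants.
5. Use positive and negative controls, sequence the products to exclude host bands, and re-extract surprising positives to check for contamination.
6. Test every member of each RT-PCR-positive pool. Tabulate positives ÷ plants tested with a binomial interval, and list RT-PCR-negative pools alongside.

Where the assays conflict, plot viral read lengths. Plentiful 21–22 nucleotide reads across the genome support active silencing, but sparse mixed lengths or a 24-nucleotide peak can also come from RT-PCR-positive pools.

Any sequencing-negative pool you cannot test gets "not detected by small RNA sequencing; number infected undetermined," with no zero or interval. Evidence on miss rates is slim, so use your paired results to judge your own hosts. Also remember that RT-PCR shows RNA is present without proving replication, particularly for insect-associated viruses.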